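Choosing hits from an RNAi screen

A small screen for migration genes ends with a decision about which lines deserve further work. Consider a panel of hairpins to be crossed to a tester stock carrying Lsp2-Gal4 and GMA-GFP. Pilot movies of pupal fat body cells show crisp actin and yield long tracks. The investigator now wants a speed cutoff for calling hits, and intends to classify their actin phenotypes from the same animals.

Every speed in such a screen is produced by a cell carrying both a hairpin and an actin-binding protein. GMA-GFP itself alters speed, apparently downwards, although it lacks the thick bundles and dense meshwork seen with Utrophin-GFP. Crisp images and previous use therefore cannot validate the baseline. Sharing the reporter across all crosses may not cancel its effect, because it could interact with a knockdown, and genuine hits may differ by only 15%.

Before setting a cutoff, rebuild the tester with LifeAct-GFP, which has no significant effect on speed in this setting. Film nuclear mCherry with and without it, starting with about 20 pupae each and matching driver, age, region and frame interval. Average path length over duration within each pupa, then calculate bias as the ratio of reporter to control speed, minus one. Its confidence interval should be narrow and near zero relative to the smallest effect sought. This check matters because insertions may differ.

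Confirm normal actin waves, then derive the cutoff from variation among control-hairpin pupae in the new background.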